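The first band of plasma beside the red cells on a blood-separating strip looks like the rest, yet yields much more protein. Nobody knows why. A piece cut there makes the blood seem richer than a piece cut further along.

Similarly, a DNA replication origin is often scored at one point on a peak of newly made DNA. A deletion that draws this point toward the summit makes the origin seem stronger. Both comparisons quietly change what is sampled.

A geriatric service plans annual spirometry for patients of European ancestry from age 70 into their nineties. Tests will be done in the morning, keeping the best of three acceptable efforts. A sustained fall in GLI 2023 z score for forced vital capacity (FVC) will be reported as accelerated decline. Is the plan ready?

Each visit consults a different stretch of a pooled reference, and readings inherit the character of the stretch sampled. Age corresponds to position, and the rich zone is old age, where large-volume Europeans dominate. Someone following the GLI 2012 trajectory will drift downward and could be labelled ill. Age cannot be held fixed like a cut, so a second reference is needed.

GLI 2023's constant group weights probably admit ancestry shifts into its age curve. At average height, predicted FVC surpasses every 2012 group after about 78 in women and 91 in men, lowering percent predicted. Before starting, add scoring with GLI 2012 Other, which preserves the earlier trajectory. Report both when they disagree, because neither is established as the better account of healthy ageing.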